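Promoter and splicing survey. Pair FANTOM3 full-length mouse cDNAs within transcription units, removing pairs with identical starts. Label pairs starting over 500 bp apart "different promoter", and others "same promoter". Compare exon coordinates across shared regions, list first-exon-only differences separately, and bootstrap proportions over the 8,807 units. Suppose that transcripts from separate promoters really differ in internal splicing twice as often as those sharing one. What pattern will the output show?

Comparing only shared regions, with first-exon-only differences listed separately, means that a different start does not automatically count as different splicing. Bootstrapping whole units allows for the dependence among pairs from the same gene. The two proportions should therefore reflect internal splicing, with appropriate uncertainty.

The 500 bp line is a convention, so could its position determine the result? It would have to mislabel a large share of pairs. Starts from one promoter usually scatter over tens of bases to a couple of hundred, whereas alternative promoters commonly lie kilobases apart. Moving the line to 300 or 1,000 bp would relabel only the minority in between. Mixing the classes also pulls their proportions together, so it would soften a real association. As an illustration, if the true frequencies were 40% and 20%, and a tenth of each labelled class belonged in the other, the output would be 38% and 22%, still a ratio of about 1.7.

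With 8,807 units, the bootstrap intervals should be narrow relative to a gap of that kind. The separate first-exon-only list should be weighted towards different-promoter pairs, without contributing to the internal splicing count.

The output will show internal splicing differences clearly more often in different-promoter pairs than in same-promoter pairs, at a ratio near two or a little below, with a bootstrap interval for that ratio lying above one.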